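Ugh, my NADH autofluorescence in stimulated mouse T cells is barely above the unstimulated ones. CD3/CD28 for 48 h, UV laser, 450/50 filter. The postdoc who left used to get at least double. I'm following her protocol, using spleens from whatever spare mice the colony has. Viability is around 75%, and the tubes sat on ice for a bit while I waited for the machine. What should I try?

My bet is weak activation, since much of that doubling comes from cells getting bigger. Check forward scatter in your existing files, then work through these.

1. If there are few blasts, use healthy 6 to 12 week wild-type mice of her strain, freshly coated anti-CD3 (5 µg/mL) and soluble anti-CD28 (2 µg/mL). Confirm with CD25-APC.
2. If only the blasts are bright, dead cells and bystanders are diluting the signal. Gate live T cells using red-excited dyes.
3. If the blasts are dim too, suspect the wait. Compare an iced tube with one given 15 minutes at 37°C in glucose-containing buffer.

Include a tube with 1 µM rotenone for 10 minutes. If the signal doesn't rise in wild-type cells, have the core check the UV laser and compare your settings with her old files.

Failing that, check genotypes, since mitochondrial or glucose uptake defects can keep activated B cells dim. Evidence is mixed and T cells may differ, so run a wild type alongside.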